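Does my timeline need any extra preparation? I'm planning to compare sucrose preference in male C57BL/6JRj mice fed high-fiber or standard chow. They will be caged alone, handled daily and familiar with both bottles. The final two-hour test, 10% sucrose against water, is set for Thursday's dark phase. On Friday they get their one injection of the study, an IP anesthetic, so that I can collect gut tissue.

Run Thursday's test with the handling and bottle practice you already have planned. Extra preparation matters when mice get an unfamiliar IP injection just before drinking, because that raises water intake and drags preference down. In that case you would give vehicle daily until water settled. Your only injection is on Friday, and it cannot change what they drank on Thursday.

Measure both fluids, subtract empty-cage drip, and compare the diets on each volume as well as on 100 × sucrose / (sucrose + water). Keep your timeline as it is.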